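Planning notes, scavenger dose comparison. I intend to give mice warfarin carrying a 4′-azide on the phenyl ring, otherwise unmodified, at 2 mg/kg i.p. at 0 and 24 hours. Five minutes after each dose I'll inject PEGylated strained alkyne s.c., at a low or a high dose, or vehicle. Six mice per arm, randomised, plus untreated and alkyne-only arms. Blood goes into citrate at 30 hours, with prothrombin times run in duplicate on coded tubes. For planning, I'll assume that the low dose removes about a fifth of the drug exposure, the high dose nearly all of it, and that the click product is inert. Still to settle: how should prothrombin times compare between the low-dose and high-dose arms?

The azide sits at the 4′ position, so the comparison depends on warfarin tolerating a substituent there. It should: acenocoumarol carries a nitro group at that position and coumachlor a chlorine, and both are active anticoagulants. The 4-hydroxycoumarin core needed to inhibit vitamin K epoxide reductase is intact. Any shift in potency is shared by all drug-treated arms, and vehicle versus untreated will show the available window.

I therefore expect clearly longer prothrombin times in the low-dose arm. With about 80% of the exposure remaining, those mice should stay prolonged, near or somewhat below the drug-plus-vehicle arm. High-dose mice should be close to the untreated and alkyne-only baselines.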